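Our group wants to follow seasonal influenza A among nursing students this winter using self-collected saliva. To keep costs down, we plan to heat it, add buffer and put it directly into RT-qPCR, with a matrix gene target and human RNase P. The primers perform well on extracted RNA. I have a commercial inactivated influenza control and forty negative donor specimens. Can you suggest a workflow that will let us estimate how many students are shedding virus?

Pay closest attention to what enters the pipette tip. With no purification step, shaking a tube just before loading sends saliva debris into the reaction. That can push Ct values up, probably by inhibition, and make you undercount infections. Letting the debris sink may prevent much of this. However, the support comes from SARS-CoV-2 work and is inconsistent across laboratories, so you must check both the handling and the heat treatment for influenza.

Start with a pilot.

1. Add the inactivated control to each unprocessed donor specimen at around a million genome copies per mL. Do not pool them, because interference differs from person to person.
2. Hold the sealed tubes at 95 °C for 30 minutes. Once they are cool, mix them 1:1 with 2× TBE-Tween and divide each into two portions.
3. **Rest one portion upright at room temperature for no less than five minutes, then pipette only its upper liquid.** Avoid the deposit, never remix between wells, and rest it again if it is disturbed. Mix the other portion immediately before sampling.
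4. Run both in replicate, with 5 µL of sample in 15 µL of master mix.
5. Derive a cutoff from your influenza standard curve and detection limit, and compare the fractions detected. Also calculate apparent fold loss as 2^(observed Ct − expected Ct), assuming full efficiency. A delay of about three cycles means roughly eightfold.

If both portions perform poorly, check whether your primers work in saliva and whether the target survives processing. If the rested portions do better, use that handling all winter.

Some samples may lose the influenza signal even so, while giving a perfectly normal RNase P curve. You cannot pick them out by eye, so probe questionable negatives with a separately spiked aliquot. When the spike fails or symptoms suggest influenza, use extracted RNA or a swab instead of relying on more dilution or heat. Report that your shedding estimate may be low.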